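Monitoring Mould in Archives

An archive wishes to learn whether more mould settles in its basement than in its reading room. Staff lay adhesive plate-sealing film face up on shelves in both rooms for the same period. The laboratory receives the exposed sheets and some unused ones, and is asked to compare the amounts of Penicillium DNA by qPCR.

The film should go through lysis together with its catch. Releasing spores in ethanol or acetone and extracting the evaporated liquid can abolish amplification, making a mouldy room appear clean. Direct bead-beating yields approximately as much DNA as the same spores without film, provided the adhesive remains intact. Microseal 'B' is suitable, while other products must be spiked, beaten and inspected first.

Loosely fold a 3 × 1 cm cutting so that only its edges touch. Add it to a PowerSoil Pro bead tube containing 800 µL of lysis buffer. Apply two rounds of beating at 4.5 m/s, each comprising three 45-second cycles with 15-second rests, and chill on ice after each round. Purify as directed, eluting in about 36 µL. Process several cuttings per sheet.

Because validation remains limited, compare spores dried overnight on film with equal aliquots extracted alone, and include film and reagent blanks. The two yields should be similar. Indoor catches can be much smaller than outdoor ones, so establish exposure time with a weekly pilot series.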